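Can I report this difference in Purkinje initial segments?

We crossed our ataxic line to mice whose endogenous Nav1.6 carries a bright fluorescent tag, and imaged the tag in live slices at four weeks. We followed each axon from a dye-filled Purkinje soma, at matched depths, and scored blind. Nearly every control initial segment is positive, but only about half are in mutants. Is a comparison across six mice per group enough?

Yes, go ahead. Missing Nav1.6 signal is suspect when it comes from immunostaining, where paraformaldehyde or a weak antibody can conceal channel more in one genotype. That calls for restaining with glyoxal and a better antibody. You imaged a tag in living tissue, so neither cause applies, and the dye fill already identifies each axon.

Calculate the positive percentage for each mouse, compare the groups with mice as the replicates, and give a confidence interval. Report fewer segments with detectable tagged Nav1.6, leaving claims about current to recordings.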